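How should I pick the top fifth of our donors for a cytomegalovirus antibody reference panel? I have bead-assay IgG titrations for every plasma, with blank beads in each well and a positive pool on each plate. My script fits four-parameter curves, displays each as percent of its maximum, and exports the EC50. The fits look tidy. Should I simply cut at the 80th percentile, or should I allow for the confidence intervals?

The detail that catches my eye is "percent of its maximum". That display makes all donors look equally tall, although their actual plateaus may be orders of magnitude apart. EC50 discards the same information, since dividing a whole curve by a hundred leaves its midpoint where it was. A weak donor could therefore enter your top fifth with a very narrow confidence interval. Settle the ranking before the cutoff.

1. Return to the unscaled fluorescence and overlay donors from the weakest to the strongest. If they share a plateau and differ mostly by sideways shifts, EC50 is defensible. If their heights vary widely, continue below, and do not force the script to fit one Top.

2. Subtract the blank beads at each dilution and compute the area under the curve. For each neighbouring pair of points, multiply their mean net signal by their spacing in log dilution, then add the products. Use the same range for all donors.

3. Compute a second score, log(antigen signal / blank signal), at a dilution with near-maximal signal and good repeatability. Around 1/100 is a sensible start, as stronger plasma risks noise and prozone suppression. A donor whose curve has flattened there can still be measured by how high it sits.

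4. Use the pool titrations to check for plate drift before merging results. They also allow calibration if you have a reference standard.

5. Send samples covering the full range for an independent quantitative assay. Compare area, log ratio and EC50 with it by Spearman correlation. This matters because the advantage of retaining height has limited supporting evidence and may vary by platform.

6. Examine the upper end of those scatterplots, where your selection happens. If the best donors bunch against one bead or detector limit, rerun them more dilute.

Then take the top fifth on the best validated score, repeating borderline samples. If the log ratio matches the area's performance, future donors need only one dilution. Treat the result as a ranking, since correlation does not establish proportionality to concentration.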